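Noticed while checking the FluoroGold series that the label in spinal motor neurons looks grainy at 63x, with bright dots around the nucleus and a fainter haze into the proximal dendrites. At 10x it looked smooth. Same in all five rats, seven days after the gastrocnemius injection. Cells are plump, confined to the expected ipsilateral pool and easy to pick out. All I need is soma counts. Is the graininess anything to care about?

No, that's normal FluoroGold labeling. The tracer accumulates in lysosomes, giving bright dots around the nucleus and fainter label in the proximal dendrites. At 10x those granules simply blur together.

Go ahead and count at 10x or 20x, using the same criteria in all five rats. Count only cells with a visible nucleus, at a fixed section interval through the whole pool. For absolute totals, use an optical fractionator or an Abercrombie correction, since split cells inflate the count.

FluoroGold fades under UV, so take your counting images before spending more time at 63x, and store the slides cold and dark.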